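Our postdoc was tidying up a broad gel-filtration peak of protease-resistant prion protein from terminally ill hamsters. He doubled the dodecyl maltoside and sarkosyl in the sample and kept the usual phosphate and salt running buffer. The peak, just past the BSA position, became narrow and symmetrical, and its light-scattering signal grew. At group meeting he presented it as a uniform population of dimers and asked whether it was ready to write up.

It is not ready, because extra detergent can sharpen this peak without making the particles small. The likely explanation is that prions lodge on the matrix and are swept off by the micelle band. More micelles would also scatter more light. Their molar concentration is roughly (total detergent − critical micelle concentration) / aggregation number, and they can outnumber protein particles ten thousandfold. He should inject the detergents alone to see their contribution.

Above all, he needs velocity gradients. He should spin both the injected sample and the sharpened peak through sucrose, with monomer and size markers in parallel and detergent in one gradient. Matching sample density to the uppermost layer keeps particles from piling up and reaggregating. Dimers would barely enter. If the protein travels far, the bound set by the markers replaces his dimer claim.

Expect hundreds of kilodaltons or even megadaltons from terminal brain. Small oligomers are more plausible early in infection or after in vitro amplification. Because reports from different groups conflict, he should measure before asserting either size.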